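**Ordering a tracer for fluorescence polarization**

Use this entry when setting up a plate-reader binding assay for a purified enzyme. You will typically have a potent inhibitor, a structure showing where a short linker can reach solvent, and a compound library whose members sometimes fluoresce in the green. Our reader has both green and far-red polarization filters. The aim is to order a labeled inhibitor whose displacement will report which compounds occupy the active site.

1. Choose the dye for binding before background. It forms part of the ligand and can change potency a hundredfold, even on an exposed linker, so Alexa647 may give you a quiet channel with little bound tracer.

2. If you can afford only one conjugate, order Alexa488, because this sulfonated rhodamine is a reasonable first bet.

3. Measure its potency beside the parent inhibitor, including probe-only wells, and confirm binding by titrating enzyme. These checks matter because the preference rests on limited BACE1 evidence, and rhodamines can weaken binding too.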